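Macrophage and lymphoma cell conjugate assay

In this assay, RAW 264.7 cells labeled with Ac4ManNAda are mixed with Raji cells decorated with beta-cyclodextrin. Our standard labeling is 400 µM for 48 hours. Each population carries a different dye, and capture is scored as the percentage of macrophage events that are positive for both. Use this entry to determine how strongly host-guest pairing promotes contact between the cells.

The natural first experiment compares labeled with unlabeled macrophages on decorated Raji cells. It can overstate pairing, because labeling alone elevates CD11b and drives CD86 and F-actin to about the levels seen with lipopolysaccharide (LPS). Follow these steps instead, giving priority to step 4.

1. Track labeling and growth together. The tag may be barely detectable until the second day. Slower division can lower the MTT signal by about a third, so retest equal cell numbers and stain for death before assuming toxicity.

2. Take the reagent apart, with no cyclodextrin present. Run vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (both up to 800 µM), and 2 mM ManNAc, which enters cells poorly. Add 400 µM Ac4ManNAc and a 24-hour benchmark of 100 ng/mL LPS. Expect partial activation from free tags and none from ManNAc, implicating adamantane. Acetylation and endotoxin remain unexcluded, so keep the Ac4ManNAc wells and test each stock.

3. Profile the cells before calling them M1. Divide CD11b, CD86, CD206 and phalloidin fluorescence by vehicle fluorescence. CD206 should fall while the others rise, although surface and permeabilized staining may give different magnitudes. Expect a negative Griess assay and no lasting pseudopodia, so neither proves that cells are resting. Sample early and late, since glucose uptake rises by 48 hours but not after one.

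4. Offer one labeled batch undecorated Raji cells (A), decorated cells (B), and decorated cells preblocked with amantadine (C). Report B minus A as recognition, because the macrophages start equally activated. C should move well toward A, but reversible blocking may leave a gap.

5. Offer unlabeled macrophages undecorated Raji cells (D), and report A minus D as activation. Check whether pretreating macrophages with increasing amantadine also increases capture.

These expectations come from limited replication in one line. Repeat the controls whenever the macrophage type or tag changes.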